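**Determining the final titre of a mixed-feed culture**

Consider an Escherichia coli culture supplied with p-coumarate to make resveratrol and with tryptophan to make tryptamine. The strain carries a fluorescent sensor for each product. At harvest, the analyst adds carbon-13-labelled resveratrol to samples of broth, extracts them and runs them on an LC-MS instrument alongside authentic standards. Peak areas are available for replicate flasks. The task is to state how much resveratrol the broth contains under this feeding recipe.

Ordinary internal-standard calibration answers this question. Mixed feeds complicate matters when product is inferred from the brightness of cells, because one substrate may heighten a sensor's response to another without being converted into its ligand. Here the data are peak areas of the product itself, and the sensors play no part in the measurement. Any real effect of tryptophan on production is simply part of the titre being sought.

For every standard, divide the resveratrol peak area by that of the labelled compound. Fit this ratio, r, against concentration to obtain r = mc + b, keeping the labelled compound at the same level in standards and samples. Each unknown is then c = (r − b)/m, corrected for any dilution made before spiking. Adding the label before extraction matters most, since it compensates for both extraction losses and ion suppression.

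Confirm that retention times match, blanks are clean and samples fall within the calibrated range. Report the mean and spread across flasks as the titre for this recipe.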